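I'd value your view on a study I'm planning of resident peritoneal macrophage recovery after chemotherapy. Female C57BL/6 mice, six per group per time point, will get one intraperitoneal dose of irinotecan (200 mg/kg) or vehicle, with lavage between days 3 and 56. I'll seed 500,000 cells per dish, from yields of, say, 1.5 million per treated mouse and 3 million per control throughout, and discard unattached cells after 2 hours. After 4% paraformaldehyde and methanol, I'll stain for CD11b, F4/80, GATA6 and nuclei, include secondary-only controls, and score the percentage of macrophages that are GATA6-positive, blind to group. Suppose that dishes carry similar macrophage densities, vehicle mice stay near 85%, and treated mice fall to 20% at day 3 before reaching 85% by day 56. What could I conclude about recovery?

The score describes the composition of the adherent macrophages, while recovery of a population also depends on its size. Seeding 500,000 cells per dish removes the difference in yield, so that difference has to be put back into the calculation.

A halved total yield would be harmless if the missing cells were all lymphocytes or other non-macrophages. However, macrophages would then make up twice the share of the treated lavage, and those dishes should carry about twice as many. The similar densities argue against this. Assuming comparable attachment and lavage efficiency, treated mice have about half as many macrophages throughout.

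For illustration, suppose that 40% of seeded cells are adherent macrophages in both groups. A control mouse then yields 1.2 million macrophages, about 1.0 million of them GATA6-positive. A treated mouse yields 0.6 million, of which 0.12 million are positive at day 3 and 0.51 million at day 56. Whatever the shared fraction, the treated group moves from about 12% to 50% of the control number. Attachment or retrieval would have to be twofold worse in treated mice eight weeks after dosing to erase this gap, and nothing described suggests that.

There is also a limit on what GATA6 identifies. Incoming monocytes can acquire it in the peritoneal cavity over several weeks, so its return cannot distinguish replacement from proliferation of surviving residents. That is quite plausible after depletion on this scale.

The conclusion would be that the GATA6-positive proportion returns to normal by day 56, while the recoverable GATA6-positive population rises about fourfold from day 3 but remains roughly half the control size. Recovery is therefore partial. Report absolute numbers per mouse alongside percentages, ideally using counting beads and flow cytometry for CD11b, F4/80 and GATA6 on fresh lavage, with the recovered volume recorded. Adding TIM4 would help indicate origin, although establishing it would require fate mapping.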